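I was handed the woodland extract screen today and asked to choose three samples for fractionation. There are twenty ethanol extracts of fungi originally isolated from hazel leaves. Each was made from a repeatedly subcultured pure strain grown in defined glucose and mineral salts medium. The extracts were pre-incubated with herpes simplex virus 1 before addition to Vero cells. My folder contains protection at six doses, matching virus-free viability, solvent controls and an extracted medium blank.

A hasty list taken from the highest dose would confuse modestly active samples with potent ones, since both can reach the plateau. I need the full dilution series.

Do I also need to allow for pheophorbide A? With alcoholic extracts of green tissue, I would. That chlorophyll breakdown product is common, and traces can explain all the protection against an enveloped virus, even in darkness. I would quantify it by HPLC, predict its effect from the pure compound's curve in the same assay, and favor extracts exceeding the prediction. Experience varies between labs, so anyone screening leaves should check its potency locally.

These samples, however, are pure fungi grown on sugar and salts. Fungi make no chlorophyll, the medium supplies none, and subculturing has left the leaf tissue behind. There is no source of the pigment, so I can rank on measured protection as usual.

First, I will check that infected and uninfected controls are well separated, and that neither the solvent nor the medium blank protects. Their scatter gives me a noise estimate.

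Second, I will exclude doses that reduce virus-free viability. I will also flag increased signal in uninfected cells, because stimulated metabolism can resemble protection.

Third, I will keep extracts whose protection rises with dose and passes 80% at a non-toxic concentration, clearly above noise.

Fourth, I will rank those by the lowest strongly protective dose, using the margin to toxicity to settle close calls.

Fifth, I will repeat the leaders with fresh dilutions and take forward the best three that hold up.

Finally, I will partition those between ethyl acetate and water, test both phases and fractionate the active material. LC-MS can show which features are enriched over inactive neighboring fractions, and I will test those candidates as pure compounds before crediting any with the activity.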